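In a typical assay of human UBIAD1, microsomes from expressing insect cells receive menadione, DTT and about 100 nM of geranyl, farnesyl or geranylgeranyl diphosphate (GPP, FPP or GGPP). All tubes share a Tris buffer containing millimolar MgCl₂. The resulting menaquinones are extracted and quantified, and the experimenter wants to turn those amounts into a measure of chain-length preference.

The shared magnesium supplement affects these donors unequally. Write each rate as v(m) = v(0) × f(m), where m is added MgCl₂. A ratio between donors is independent of m only if their factors match. Here, f falls below one for GGPP but rises for GPP and FPP up to 30 mM, shifting the ratio toward shorter chains. Therefore, measure f for each donor at 0, 0.1, 1, 10 and 30 mM, and supplement only where it exceeds one. Findings vary among laboratories, so establish the magnesium and pH responses for every preparation.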